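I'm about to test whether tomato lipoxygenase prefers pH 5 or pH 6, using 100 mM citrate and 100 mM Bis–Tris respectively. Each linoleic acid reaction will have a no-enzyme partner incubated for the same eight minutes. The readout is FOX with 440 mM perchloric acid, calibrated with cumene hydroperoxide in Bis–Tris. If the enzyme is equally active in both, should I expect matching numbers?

Spontaneous oxidation of the substrate might seem the main threat, but your no-enzyme partners account for that.

What they can't account for is a calibration borrowed from another solution. A solution may change how much colour each molecule produces, and subtracting a background does nothing to undo a multiplication.

So I would expect the citrate result to be higher. Cumene hydroperoxide gives around 60% more signal in citrate at pH 5 than in Bis–Tris at pH 6. That estimate rests on thin evidence, and your product may differ, but an enzyme with no preference could easily appear to favour pH 5.

Buffer and pH affect FOX sensitivity even when the final mixtures are all strongly and almost equally acidic. We don't know the mechanism, so measure the effect for yourself. Make one standard series and blank in your citrate and another in your Bis–Tris, using the reaction batches at 100 mM. Divide each control-subtracted absorbance by the linear slope from its own buffer. If you can get linoleic hydroperoxide, confirm that a known concentration reads alike in both before you compare the activities.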